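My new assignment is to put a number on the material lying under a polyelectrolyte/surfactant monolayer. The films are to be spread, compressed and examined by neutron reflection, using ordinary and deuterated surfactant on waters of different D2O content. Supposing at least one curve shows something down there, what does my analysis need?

A rushed joint fit could assign patches to a curve that shows none. For reasons still unsettled, spread hyperbranched polyethylene imine/dodecyl sulfate at 40 mN/m gives roughly 40% coverage from two isotopic combinations, yet nothing resolved with deuterated surfactant on D2O. My films might differ, so I'll compare common coverage against releasing one curve at a time, zero included. If release clearly helps, I'll retry common coverage with other reasonable polymer distributions and proton exchange. Only if those fail will I try separating that curve, and I'll require replicate ellipsometry before blaming deuteration.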